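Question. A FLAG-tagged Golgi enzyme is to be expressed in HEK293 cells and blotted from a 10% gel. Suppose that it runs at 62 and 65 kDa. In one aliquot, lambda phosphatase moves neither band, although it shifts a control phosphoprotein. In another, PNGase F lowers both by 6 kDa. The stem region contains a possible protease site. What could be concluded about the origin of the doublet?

Model answer. Each digest tests one modification while leaving the other in place. Eliminating causes in this way assumes that neither interferes with the test for the other. Yet a bulky attachment may obscure the effect of a small one on migration, or keep an enzyme from reaching it, so a real cause can appear to have been excluded.

Here the 6 kDa drop shows that both forms carry N-glycans, which were still attached during the phosphatase reaction. The control establishes that the enzyme was active, but says nothing about whether phosphate on this protein was accessible, or its loss visible. Settling on the protease site could therefore mean mistaking a phosphorylated form for an uncleaved one.

We can conclude only that removing N-glycans does not close the gap, and that phosphatase leaves the glycosylated protein's mobility unchanged. Phosphorylation is unresolved, because a doublet can survive each enzyme separately and collapse with both. How often this happens, and why, is unsettled.

Divide one lysate into mock, phosphatase, PNGase F and double digests, all handled identically. Denature, counter the SDS with nonionic detergent, deglycosylate, and then add phosphatase with its cofactors. Compare PNGase F alone with the double digest. If only the latter gives one band, holding roughly the combined signal, phosphorylation probably explains the doublet.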